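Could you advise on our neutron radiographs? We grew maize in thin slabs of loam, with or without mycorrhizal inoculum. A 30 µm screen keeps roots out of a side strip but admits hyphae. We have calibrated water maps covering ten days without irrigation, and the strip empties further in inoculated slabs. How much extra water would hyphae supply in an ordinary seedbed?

Your images cannot answer that until you measure the screen's effect. Drying loam can lose contact with it, trapping water in control strips. Hyphae may merely restore flow that a seedbed already allows.

Pack replicate fungus-free cores, 5 cm tall, at slab density, half with screen at mid-height. Saturate them, then let the tops evaporate, weighing twice daily and logging tensiometers 1.25 cm above and below the middle. A larger potential difference with screen at similar flux reveals a barrier.

Convert each slab's root-side water content to potential using your retention curve. Treat that as the upper reading, look up the lower readings with and without screen, and convert back. Flag anything beyond tensiometer range.

Controls should match the screened prediction. Only inoculated strips drier than the unscreened prediction suggest extra supply, allowing for replicate scatter, distance and drying rate.

Evidence covers few soils, so your cores may show no correction is needed. Screens can also hide benefits from altered soil structure, so the raw difference is no strict ceiling.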